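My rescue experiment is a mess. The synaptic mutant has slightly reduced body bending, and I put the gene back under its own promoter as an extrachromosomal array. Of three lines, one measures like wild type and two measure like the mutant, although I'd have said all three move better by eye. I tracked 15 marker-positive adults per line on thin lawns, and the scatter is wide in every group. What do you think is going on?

My best bet is that you have partial rescue in more than one line, and the assay can't resolve it. With a slight phenotype, wide scatter and 15 animals, a half-rescued line can easily land on either control. Mosaicism adds to this, since a marker-positive worm may lack the array in the neurons that matter.

Your eye may also be picking up speed, smoothness or fewer pauses, which mean bending misses. Check that first using the videos you have. Get someone to shuffle and rename them, including controls, and score them blind. Then compare speed, time spent moving and bend amplitude during forward runs only. If you can't pick out all three lines blind, trust the impression less. If you can, the measurement needs changing. Should those measures miss it too, try separating the regular wave (the first two principal components of wild-type posture) from turning (the remainder), since more of one and less of the other can leave mean bending unchanged.

The other real possibility is dose. Arrays differ greatly in expression, and too much of a synaptic protein can impair movement just as too little can. Crossing the two doubtful arrays into wild type will show whether they cause a defect themselves.

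For the next run, compare each line with its marker-negative siblings from the same plates. Pick L4s the day before, let the adults settle for ten minutes or so on matched lawns, and track about 30 to 40 per group, interleaved over three days. Include wild type and mutant each day, and use their current difference and scatter to check that number, remembering that half the effect needs four times the animals. If the mutant has a clear aldicarb phenotype, that may be a much easier rescue readout.

If the lines still disagree, reinject at a couple of concentrations, say 2 and 20 ng/µl, or go straight to a single-copy insertion, which I'd prefer for a phenotype this small. Should that fail too, suspect missing regulatory sequence, the wrong isoform or a background mutation. Correcting the allele by CRISPR will settle whether your gene is responsible.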